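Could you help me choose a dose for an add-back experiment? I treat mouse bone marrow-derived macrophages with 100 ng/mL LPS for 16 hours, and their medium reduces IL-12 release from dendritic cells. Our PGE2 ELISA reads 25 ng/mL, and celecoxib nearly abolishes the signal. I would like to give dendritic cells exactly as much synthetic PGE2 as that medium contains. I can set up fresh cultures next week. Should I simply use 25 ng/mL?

Set the dose by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS), using a lipidomics facility if needed. An ELISA may report considerably more PGE2 than activated macrophages have released. The likely, though unproven, reason is that it also detects other cyclooxygenase products. Celecoxib suppresses those as well, so your control cannot distinguish them.

1. At next week's harvest, remove the cells and immediately snap-freeze two aliquots per culture, one for each assay. Prepare medium blanks and samples with known PGE2 additions to check background and accuracy.
2. Put 2.5 ng of PGE2-d4 into each 1 mL LC-MS/MS sample before extracting. This deuterated standard compensates for material lost in handling.
3. Perform three extractions, using acidified isopropanol with hexane, then hexane, then chloroform with methanol. Combine the organic phases, evaporate them, and take up the residue in 100 µL methanol.
4. Inject onto a C18 column. In negative mode, record m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the standard. PGD2 appears in the PGE2 channel, so insist on separate peaks with authentic compounds.
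5. Require seven or more points per peak and a signal-to-noise ratio of five or better.
6. Use calibrators run with your samples to translate the PGE2/PGE2-d4 area ratio into nanograms, then divide by the supernatant volume extracted. This is your dose, with each ng/mL equal to 2.84 nM.

Experience with these kits is mixed, and yours may be accurate. Find out by dividing each ELISA value by its LC-MS/MS partner. A result near one supports the kit, but do not reuse the ratio for other cells or treatments.

If you cannot get instrument access, report 25 ng/mL as immunoreactive prostaglandins. Take the equivalent 71 nM as a probable upper estimate and test about 71, 24, 8, 2.6, 0.9 and 0.3 nM, without claiming to have reproduced the secreted dose.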